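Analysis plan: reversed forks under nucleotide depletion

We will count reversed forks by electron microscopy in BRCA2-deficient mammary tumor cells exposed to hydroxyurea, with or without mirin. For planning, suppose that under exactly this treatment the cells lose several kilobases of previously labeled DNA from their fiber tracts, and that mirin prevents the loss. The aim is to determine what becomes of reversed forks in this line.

The primary comparison will be the reversed fraction with mirin versus vehicle, calculated for each biological replicate. An increase is ambiguous when tracts stay intact without the inhibitor, as happens in BRCA1-null cells pre-dosed with cisplatin. Here, the treatment used for microscopy removes kilobases of labeled DNA, and mirin stops that removal. Degradation thus has independent support, and no additional microscopy in proficient cells is required. We will interpret restoration of reversed forks by mirin as protection from MRE11-dependent degradation.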